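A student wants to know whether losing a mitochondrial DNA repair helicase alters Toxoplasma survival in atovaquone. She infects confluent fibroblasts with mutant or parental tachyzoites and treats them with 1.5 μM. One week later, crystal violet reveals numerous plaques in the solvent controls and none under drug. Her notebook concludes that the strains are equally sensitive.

1. Does her conclusion follow? No. Such mutants can survive while growing too slowly to plaque within a week.

2. What should she change? She should incubate longer, adding drug after 4–5 hours of invasion and leaving it until both strains are fixed around day 12. Solvent plates are still fixed on days 5–7. A brief exposure would test recovery after washout.

3. How can she check that timing, which comes from one lineage? She should inspect spare treated plates for healthy vacuoles on days 5 and 7, then follow them until plaques are countable.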